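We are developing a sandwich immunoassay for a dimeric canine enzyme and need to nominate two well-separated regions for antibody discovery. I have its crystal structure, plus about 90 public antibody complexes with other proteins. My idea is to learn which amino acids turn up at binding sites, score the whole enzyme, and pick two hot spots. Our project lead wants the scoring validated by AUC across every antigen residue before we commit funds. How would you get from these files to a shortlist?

Your shortlist depends on the residue map, and the main choice behind that map is the background. Keep buried residues in it. Comparing binding sites only with other exposed positions sounds fairer, but those groups differ only weakly. Much of a summed score's power comes from surface-versus-core composition, and adding exposure later does not fully recover it.

1. Divide the complexes into folds by antigen homology. Do all fitting and tuning within the training folds.
2. Use biological assemblies with antibodies removed for neighbourhoods and exposure. For your enzyme, that means the dimer.
3. Mark residues within 4 Å of antibody as epitope and every remaining antigen residue as background. Down-weight redundant sequences, add pseudocounts, and calculate L(a) = log[p_epitope(a)/p_background(a)] for each amino acid.
4. Give each residue the score S = Σ(1 − 0.8d/k)L, summing over all residues at Cα distance d up to k. Try k from 4 to 28 Å, expecting a wide radius near 22 Å to suit.
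5. Let E be minus the neighbour count in the half-sphere facing the side chain. Tune α in (1 − α)S + αE. This usually adds only around 0.01 AUC.
6. Evaluate S, E and the blend on identical folds, leaving an antigen's other known epitopes out of its negatives. Calculate AUC per antigen, average within families, and compare family by family. Accept a surface-filtered table only if it wins here.
7. Score your dimer and inspect the peaks for glycans, absent partners or membrane that could block access. Choose two exposed patches with room for both antibodies to bind.

Treat those patches as candidates until a pairing experiment confirms them. A good overall AUC partly reflects finding surface, and it does not establish which table best orders exposed sites. If that becomes your only requirement, compare both tables by surface-only AUC.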